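Watch a polymer's dissolved carbon disappear from a flask of sludge, and you may decide that microbes have consumed it all. Yet carbon can leave solution without being metabolised, probably as fragments that stick to sludge or glass. Oxygen uptake can reveal far less degradation. Whenever two processes feed one reading, naming it after one exaggerates that one.

Now let's try a problem from cell metabolism.

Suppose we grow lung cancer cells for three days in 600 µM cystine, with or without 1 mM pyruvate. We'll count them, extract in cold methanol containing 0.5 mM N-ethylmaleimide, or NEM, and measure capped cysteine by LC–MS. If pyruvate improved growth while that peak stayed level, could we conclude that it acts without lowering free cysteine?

Our peak also has two suppliers, so it can overstate either. Free cysteine corresponds to the carbon really consumed. The uninvited contribution comes from 2MTDC, a reversible adduct of cysteine and pyruvate. As NEM removes free cysteine, the adduct gives up more. The treated cells therefore read too high, and we might discard the correct explanation for their growth.

So we could not draw that conclusion. Even this mild extraction counts bound cysteine, and can hide sequestration completely. Like the sludge tester, we need evidence of what happened biologically. Living cells convert some free cysteine into 1DC and 3GC, irreversible conjugates with triose phosphates. Extract parallel wells in 80% methanol without NEM, and compare these against labelled standards as relative surrogates. Measure 2MTDC and the triose phosphates too. If those precursors are steady, lower conjugates and higher 2MTDC beside your level peak indicate sequestration.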